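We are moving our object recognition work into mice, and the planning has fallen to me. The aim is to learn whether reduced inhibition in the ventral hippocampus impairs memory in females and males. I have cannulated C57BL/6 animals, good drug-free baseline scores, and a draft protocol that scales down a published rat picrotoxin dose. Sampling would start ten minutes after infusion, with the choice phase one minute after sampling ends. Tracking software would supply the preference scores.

The borrowed dose is the weak point. In rats, a nominally subconvulsive 150 ng per side can cause seizure-related signs in most animals and reduce sampling without aversive stress. So can 100 ng. Our software could record the consequences as poor memory. The evidence comes from male rats of one strain, other laboratories' findings are mixed, and seizures are not proven to cause the deficit. I need to check in our mice.

1. Above all, I will pilot doses at our exact site in both sexes, going lower whenever signs appear. Tolerance of dorsal infusions would not establish ventral tolerance.
2. Someone will observe each mouse from infusion until testing ends, noting body shakes, facial twitching, wild running, clonic movements and lost posture. The rat onset window of 5–30 minutes overlaps our task. To exclude nonconvulsive seizures, we would need electrical recordings.
3. I will specify exclusions now, including convulsions and less than 5 seconds of exploration in either phase. We will report signs for every infused mouse and examine whether milder ones accompany lower scores.
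4. I will compare sampling time and line crossings across treatments. About 30 seconds of sampling is a rough guide from rats, but reaching it does not cancel a treatment difference.
5. I will compare (novel − familiar)/(novel + familiar) directly between treatments, test the treatment-by-object interaction on raw seconds, and examine each object. More familiar exploration suggests forgetting, while less novel exploration may mean altered novelty processing.
6. I will counterbalance a muscimol condition, piloted for nonspecific effects. One minute does not guarantee hippocampal independence, since dorsal inactivation can impair rats at that delay. If only picrotoxin impairs performance, disruption of connected regions becomes plausible.

A memory claim will be strongest if the deficit remains with normal sampling and no signs. Failing that, I will describe impaired novelty preference and state the confounds.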